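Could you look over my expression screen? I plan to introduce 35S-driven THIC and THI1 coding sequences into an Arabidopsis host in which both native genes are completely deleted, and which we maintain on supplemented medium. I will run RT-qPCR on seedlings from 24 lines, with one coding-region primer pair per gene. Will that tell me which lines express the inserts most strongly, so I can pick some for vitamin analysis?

Yes, it will. Total transcript can mislead when both transgenes sit alongside working native copies. Totals can then stay near wild type despite a large gain in free thiamin, in all likelihood because native expression drops. Your host has neither native gene, so every THIC or THI1 transcript you detect comes from an insert, and a separate transgene assay would add nothing.

Normalize to stable reference genes, and include the untransformed host and no-reverse-transcriptase controls. Rank the lines with your existing primers, and send good expressers of both genes for vitamin analysis.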